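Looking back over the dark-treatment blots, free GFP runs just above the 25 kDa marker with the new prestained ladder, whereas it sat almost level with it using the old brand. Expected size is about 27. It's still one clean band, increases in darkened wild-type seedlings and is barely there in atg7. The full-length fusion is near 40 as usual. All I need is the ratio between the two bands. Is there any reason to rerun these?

No, there's no reason to rerun them. Prestained markers carry dyes that alter their migration, and a difference of a few kDa between brands is normal. Either position fits free GFP. A single clean band that increases in darkened wild type and is nearly absent in atg7 is much better evidence of identity than the ladder, and the marker has no bearing on your ratio.

Go ahead and quantify the blots you have:

1. Use the original image files, choosing an exposure in which neither band is saturated.
2. Measure both bands from the same lane and exposure, subtracting local background consistently.
3. Calculate free GFP divided by the full-length fusion. If the fusion becomes very faint, free GFP divided by the sum of both bands is more stable. Use the same measure throughout, with no loading correction, since loading cancels within each lane.

Note the ladder brand for each blot, and label the markers where they actually ran in any figure.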